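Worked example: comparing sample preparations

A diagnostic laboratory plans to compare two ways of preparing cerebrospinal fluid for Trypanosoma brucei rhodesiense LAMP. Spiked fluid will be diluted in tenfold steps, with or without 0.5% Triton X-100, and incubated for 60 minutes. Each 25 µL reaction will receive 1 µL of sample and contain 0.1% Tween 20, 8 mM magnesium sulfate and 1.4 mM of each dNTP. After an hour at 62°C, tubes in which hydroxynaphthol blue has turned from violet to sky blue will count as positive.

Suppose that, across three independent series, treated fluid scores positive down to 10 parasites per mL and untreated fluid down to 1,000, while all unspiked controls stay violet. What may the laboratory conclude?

I'll start with what reaches each tube. At 1,000 parasites per mL, 1 µL holds one parasite on average, so roughly 63% of aliquots would contain an intact cell. That is about where untreated fluid should start failing. At 10 per mL, an aliquot holds only 0.01 parasite, so I need to ask whether the target runs out.

Lysis changes what I am sampling, because an hour in Triton can release DNA throughout the fluid before the aliquot is taken. A repeated target such as RIME, with several hundred copies per genome, would supply roughly five copies per reaction at 10 parasites per mL and half a copy at the next dilution. That fits the endpoint well. The target isn't named, but a single-copy gene could not give this result consistently. The treated volume must also contain parasites to begin with, which a millilitre, holding about ten, would.

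Could carried-over Triton hide the colour change? It is diluted 25-fold to 0.02%, a fifth of the Tween concentration already present. The dye responds to falling free magnesium, and a nonionic detergent binds little of that. Meanwhile, 5.6 mM total dNTP can yield millimolar pyrophosphate against 8 mM magnesium, which is the usual working balance. Masking would also make treated samples look worse, whereas they turn blue at lower concentrations. The violet unspiked controls show that Triton doesn't turn the dye blue by itself, so I can dismiss interference.

I think the laboratory may conclude that Triton pretreatment improved the observed detection limit about a hundredfold in spiked fluid, from 1,000 to 10 parasites per mL, most plausibly by dispersing multicopy DNA before sampling. The tenfold steps make that factor approximate, and sensitivity in patient specimens remains to be measured.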